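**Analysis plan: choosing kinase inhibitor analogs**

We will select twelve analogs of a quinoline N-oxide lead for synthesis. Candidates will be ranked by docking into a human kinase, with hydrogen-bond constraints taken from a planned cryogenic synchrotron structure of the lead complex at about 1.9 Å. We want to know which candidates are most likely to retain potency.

The lead's oxygen will be located before any constraints are set. In *Bacillus anthracis* IMP dehydrogenase, a quinoline N-oxide shows its oxygen on carbon, and overlooking the same change here would misplace it by about 2.5 Å.

Using omit density without site waters, we will fix the ring orientation and determine whether the oxygen adjoins nitrogen or lies 1.2–1.4 Å from a neighboring carbon. We will deposit the supported species and document both added and modeled compounds. Contacts made by a migrated oxygen will be excluded from the potency rationale and the docking constraints.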